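Why would a binding protein ignore its own ligand? Binding normally makes a protein harder to melt, but some preparations gain no stability until they have been thoroughly dialysed or refolded. They probably leave their production host with the site occupied. Any test based on filling a site can miss one that is full.

**Exercise.**

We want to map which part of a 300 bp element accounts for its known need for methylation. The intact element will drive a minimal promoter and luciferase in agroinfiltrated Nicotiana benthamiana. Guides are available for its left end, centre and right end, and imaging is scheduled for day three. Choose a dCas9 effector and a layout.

**Solution.** Mapping by addition assumes vacant sites, yet a host with its own supply can fill them first. Here the sites are cytosines and the supplier is probably the leaf. A methyltransferase could make all three regions look irrelevant.

Map by subtraction, using dCas9-TET1 to demethylate. Unlike dialysis, this appears to act locally, so test each guide separately, especially the central one. Include scrambled guides and dead TET1 within the same leaves. Dimming that requires both targeting and active enzyme implicates that region, and bisulfite sequencing should confirm where marks were lost. Keep a methyltransferase as a complementary test, transferring it to methylation-free Saccharomyces cerevisiae if the leaf leaves no room for gains.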